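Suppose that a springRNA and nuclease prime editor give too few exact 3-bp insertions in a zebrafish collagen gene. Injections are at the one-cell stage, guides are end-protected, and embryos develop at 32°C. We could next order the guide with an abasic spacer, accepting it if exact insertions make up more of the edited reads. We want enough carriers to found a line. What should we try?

The acceptance test uses a proportion whose base is open to change by the intervention. When a base contracts, a constant quantity appears to grow. Urine analysis meets this when a steady metabolite signal is divided by total solute concentration: a long drink lowers the divisor, and the metabolite seems to rise.

Here the base is the edited reads, and the spacer contracts it by preventing scaffold from being copied into the gene. The new guide could pass while carriers remain just as scarce.

In embryos, suppressing these faulty alleles produces no detectable increase in exact ones, despite the spacer's benefit in human cells. A short homology arm gives several times more, at least at the few loci examined. Order a pegRNA with about 13 nt of homology after the scaffold, then the reverse complement of the insert, then a 10–13 nt primer-binding site. Sequence about ten separate embryos, and accept the design if exact reads increase as a share of all reads.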